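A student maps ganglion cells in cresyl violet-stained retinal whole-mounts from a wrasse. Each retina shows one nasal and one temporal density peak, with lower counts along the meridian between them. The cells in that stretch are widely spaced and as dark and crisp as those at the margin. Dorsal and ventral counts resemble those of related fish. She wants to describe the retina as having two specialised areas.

**When would a broken streak be suspect?**

It is suspect when thick vitreous may have clung along the meridian and weakened staining. Missed cells can make a continuous streak look patchy and its peak two to three times too low, despite normal peripheral counts.

**Does that apply here?**

It does not. The cells between the peaks stain as strongly as peripheral cells, so their wide spacing reflects true low density.

**What should she report?**

She should report both areas with their densities as counted, because the peaks recur in evenly stained retinas.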